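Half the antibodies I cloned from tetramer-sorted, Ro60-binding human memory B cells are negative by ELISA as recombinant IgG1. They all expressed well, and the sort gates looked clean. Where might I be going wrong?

My best bet is that many of the negatives were never Ro60-specific. Cells binding streptavidin, the fluorophore or a tag can give convincing gates, and when true binders are rare, a 50% hit rate isn't unusual. The other main possibilities are that coating Ro60 on plastic destroys conformational epitopes, or that weak binders need the avidity of a tetramer meeting many BCRs.

You can separate these with the IgG you already have. Capture each antibody on anti-human Fc beads and stain with the original Ro60 tetramer, and separately with an irrelevant tetramer carrying the same tag, streptavidin and fluorophore. Include two ELISA-positive clones and an irrelevant IgG1. Antibodies that bind both tetramers are reagent binders or polyreactive. Those that bind only Ro60, especially if excess unlabeled Ro60 competes, are real and your ELISA is missing them.

For that second group, capture your biotinylated sorting antigen on neutravidin at 1 to 2 µg/mL and titrate IgG down from about 50 µg/mL, with matching antigen-free wells. Strong rescue points to coating or a difference between antigen preparations, whereas binding only at the top concentrations suggests low affinity. Immunoprecipitating native Ro60 from cell lysate is a good fallback for important clones.

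If an antibody binds neither tetramer, go back to its sequences, because good expression doesn't prove correct pairing. Look for mixed traces, a second productive light chain, the same chain recurring in unrelated wells, or somatic mutations overwritten by primers. Re-express with the alternative or corrected chain. If you have index data, check whether these cells sat near the gate edge, which would suggest background events.

For the next sort, require binding to Ro60 tetramers in two colors and exclude cells binding a decoy carrying the same streptavidin and tag, added about ten minutes beforehand. Two colors alone won't remove streptavidin binders. Index sort with a BCR stain so that you can prioritize cells with high tetramer signal relative to their surface immunoglobulin.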